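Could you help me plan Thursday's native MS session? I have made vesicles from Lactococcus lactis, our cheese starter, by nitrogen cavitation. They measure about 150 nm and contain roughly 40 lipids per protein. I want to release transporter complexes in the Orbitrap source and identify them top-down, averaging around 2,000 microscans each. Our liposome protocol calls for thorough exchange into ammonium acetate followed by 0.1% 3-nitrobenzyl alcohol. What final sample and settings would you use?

Replace the 3-nitrobenzyl alcohol with 5% (v/v) plain glycerol. Your protocol was built for liposomes with up to 1,000 lipids per protein. At 40, you have far less to disperse, so a mild supercharger should do. Your bigger risk is that crowded vesicles will clump and end the spray before averaging finishes. Glycerol supplies modest supercharging while stabilizing the membranes.

Clean up on a 100 kDa filter, then adjust to about 300 μg/mL protein in 500 mM ammonium acetate, making sure the glycerol is in this final solution. Use uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. Begin near −160 V desolvation and 300 °C, with about 5 V in the collision cell for surveys.

This concentration is a starting point with little testing behind it. First spray portions with and without glycerol, holding settings, tip size and tip position constant. You want more resolved complexes and a signal that survives a full acquisition. Then isolate your targets and combine electron-capture with collisional fragmentation. Deeply buried transporters may go undetected even when abundant.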